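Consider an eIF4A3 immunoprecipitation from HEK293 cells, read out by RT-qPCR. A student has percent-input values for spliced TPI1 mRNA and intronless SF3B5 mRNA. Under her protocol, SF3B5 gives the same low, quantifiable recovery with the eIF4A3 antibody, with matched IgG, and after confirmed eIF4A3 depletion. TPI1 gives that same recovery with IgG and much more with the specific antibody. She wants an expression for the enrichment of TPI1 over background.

Recovery is nonspecific carryover, b, plus specific capture, s. True enrichment is therefore E = (b + s_target)/b. Dividing by a reference with equal carryover gives

R = (b + s_target)/(b + s_reference) = E/k,

where k = (b + s_reference)/b.

When eIF4A3 binds an intronless reference, k exceeds 1 and R understates enrichment. Such binding varies between labs and needs checking locally. Here SF3B5 matches IgG and is unchanged by depletion, so s_reference ≈ 0 and R ≈ E. She can divide TPI1 recovery by SF3B5 recovery as usual.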